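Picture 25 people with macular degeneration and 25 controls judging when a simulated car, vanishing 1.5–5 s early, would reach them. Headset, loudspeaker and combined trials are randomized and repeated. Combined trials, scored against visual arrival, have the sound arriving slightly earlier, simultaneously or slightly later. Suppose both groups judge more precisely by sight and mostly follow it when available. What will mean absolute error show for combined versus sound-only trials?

We would expect lower mean absolute error on combined trials in both groups, because participants can use their more precise sense. We might wonder whether scoring against visual arrival creates that advantage, since the sound sometimes arrives at a different time. For that to happen, the offsets would have to be large relative to timing errors. Here they are slight and fall on both sides of zero, while extrapolating over 1.5–5 s typically produces errors of roughly several tenths of a second or more. Participants also mostly follow sight, so we are scoring the arrival they are actually judging. Combined trials should therefore show smaller errors than sound-only trials, close to those for vision alone.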